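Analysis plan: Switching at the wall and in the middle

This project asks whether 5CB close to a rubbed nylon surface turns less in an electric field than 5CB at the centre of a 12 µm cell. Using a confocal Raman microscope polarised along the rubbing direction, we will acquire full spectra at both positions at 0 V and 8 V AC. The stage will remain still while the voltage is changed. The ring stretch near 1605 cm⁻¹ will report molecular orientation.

The primary outcome will be R = (S_off/N_off)/(S_on/N_on), where S is the ring stretch area and N is the area of the 625 cm⁻¹ band in the same spectrum. The latter is insensitive to polarisation, which we will verify by rotating the laser polarisation on an untwisted, evenly aligned sample.

We will not compare S_off/S_on directly. A stationary stage does not guarantee a stationary focus, because the refractive index changes as 5CB turns. The resulting gain or loss of signal differs between wall and centre, and it can account for most of a difference that looks like surface anchoring. N experiences the same gain or loss, so dividing by it cancels the effect.

Error bars will include the noise in both reference measurements. We will conclude that the wall region turns less only if its R is smaller beyond that uncertainty. Starting alignment will be judged separately from S_off/N_off. Matching R values will mean that no difference was resolved, since a very thin pinned layer would be averaged with its surroundings.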